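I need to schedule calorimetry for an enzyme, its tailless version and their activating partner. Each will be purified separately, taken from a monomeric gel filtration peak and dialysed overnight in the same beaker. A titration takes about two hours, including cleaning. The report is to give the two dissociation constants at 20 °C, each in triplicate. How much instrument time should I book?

Buffer mismatch is the obvious worry, but the shared dialysis takes care of it.

More interesting is that a fragment will be made without its companion. Proteins can depend on their neighbours to attain a working shape, and a tailless enzyme may be inactive after mixing though active after co-expression, probably for want of chaperoning. That misleads when someone uses the mixture's activity to decide whether catalysis needs the tail.

I won't be measuring activity or drawing that inference. The report asks how tightly these free proteins bind, and mixing is suitable for that. Indeed, a titration needs them to start apart.

I'll keep the separate preparations. Six binding runs and two partner-into-buffer blanks take sixteen hours, and two pilots to choose concentrations add four. I'll book twenty hours over three days.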